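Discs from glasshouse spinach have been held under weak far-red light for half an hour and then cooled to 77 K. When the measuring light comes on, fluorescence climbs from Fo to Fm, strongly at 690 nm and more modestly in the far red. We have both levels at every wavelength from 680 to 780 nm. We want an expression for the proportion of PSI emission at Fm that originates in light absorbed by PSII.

Each far-red reading is the sum of three contributions: direct PSII emission D, PSI emission fed by transfer T, and intrinsic PSI emission C. Assume that C stays constant, while D and T rise in step with the purely PSII signal at 690 nm. Writing R for Fv/Fm gives

R = R690(D + T)/Fm.

Define γ = D/Fm and the desired proportion S = T/(T + C). Then R/R690 = γ + (1 − γ)S, so

S = (R/R690 − γ)/(1 − γ).

The simple ratio R/R690 therefore works only if D vanishes. Moving to longer wavelengths cannot achieve that, because D declines slowly while the PSI band drops steeply. Both γ and R pass through a minimum, typically near 750 nm. Find that minimum in your spectrum and evaluate S there.

To obtain γ, approximate D by a + bλ and give pure PSI a wavelength-independent Fv/Fm, RI:

R(λ) = RI + (R690 − RI)(a + bλ)/Fm(λ).

Solve for a, b and RI by least squares across 730–780 nm, confirming that the dip is reproduced and RI falls beneath all measured R. The straight tail is an assumption, so refit with slight curvature to see how far S moves.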